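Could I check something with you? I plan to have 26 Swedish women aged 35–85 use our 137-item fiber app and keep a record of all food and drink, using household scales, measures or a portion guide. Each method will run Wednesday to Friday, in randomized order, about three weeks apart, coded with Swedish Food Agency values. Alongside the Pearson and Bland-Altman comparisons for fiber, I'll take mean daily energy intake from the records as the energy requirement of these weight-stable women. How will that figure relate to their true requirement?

In a weight-stable person, habitual energy intake equals expenditure. Using the records as a requirement therefore assumes that three recorded days capture habitual intake, and there are two reasons to doubt this.

The larger is that recording lowers the figure. Snacks, drinks and cooking fat get missed, portions are underestimated, and people eat less or more simply when everything must be written down. Scales help only with food that reaches them. Stable weight offers no reassurance, since it reflects months of ordinary eating and would barely register three lighter days. A shortfall of a few percent would be tolerable, but food records in adult women typically fall roughly 10–20% below expenditure, sometimes more. These errors run mostly in one direction, so averaging over 26 women will not cancel them.

The second is that Wednesday to Friday omits Saturday and Sunday, when intake is often higher. Including Friday helps, and the remaining bias is probably only a few percent, but it is likely to add to the shortfall.

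For fiber, both methods share the weekdays, database and participants, so some bias cancels in their difference. Uniform under-reporting would leave Pearson's r unchanged, although a woman's tendency to under-report on both could flatter it. That comparison remains useful as relative validation. The energy figure, however, is being compared with physiological expenditure, which has no matching reporting error to cancel against.

The recorded mean will therefore most likely underestimate the true requirement, by roughly 10–25%. As an illustration, women needing 2,100 kcal a day might record about 1,600–1,900. It should be presented as reported energy intake. Requirement is better estimated from measured or predicted resting metabolism multiplied by a physical activity level, or measured with doubly labelled water, with the ratio of reported intake to resting metabolism used to gauge under-reporting.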